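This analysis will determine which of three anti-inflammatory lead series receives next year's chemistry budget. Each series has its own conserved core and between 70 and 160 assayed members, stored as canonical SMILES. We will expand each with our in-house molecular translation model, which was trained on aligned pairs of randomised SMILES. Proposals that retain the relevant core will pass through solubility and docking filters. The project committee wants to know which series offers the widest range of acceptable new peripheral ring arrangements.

All three series will be rewritten with their cores first before any ranking is made. The model probably preserves early tokens and edits later ones, because it decodes left to right and its training pairs often share an opening. Canonical ordering might happen to lead with the core in one series and with a substituent in another. Since ordering can change sampled scaffold recovery severalfold, the stored strings could decide the budget for reasons unrelated to chemistry. Random roots would still leave many cores exposed.

Input preparation will start with one substructure query per series. Each molecule will be renumbered at random many times with RDKit's RenumberAtoms and written with canonical=False. Core positions will be verified through _smilesAtomOutputOrder, because a core root does not guarantee that the remaining core atoms follow. We will keep one string that opens with the core or, failing that, finishes it soonest.

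Generation will use multinomial sampling at temperature 1.2, with 5,000 outputs per input and removal of irreparably invalid partial strings. As a secondary improvement, the opening core tokens will be imposed on the decoder. Each prefix will be inspected for frozen substituents and blocked growth positions.

Validation will precede the full run, as the procedure has little evidence behind it and may benefit our series unequally. A subset of each will be run in canonical, randomly rooted, core-first and forced-prefix form, under sampling and beam search at the production budget. Per-input recall will equal distinct known Bemis–Murcko scaffolds recovered divided by all known scaffolds in that series, excluding the input's own from both. We will report its mean apart from pooled recovery, and require gains in both recall and core retention.

The final ranking will count distinct new scaffolds that pass the filters, using equal numbers of inputs per series. Counts will be treated as lower bounds, since further sampling may find more.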